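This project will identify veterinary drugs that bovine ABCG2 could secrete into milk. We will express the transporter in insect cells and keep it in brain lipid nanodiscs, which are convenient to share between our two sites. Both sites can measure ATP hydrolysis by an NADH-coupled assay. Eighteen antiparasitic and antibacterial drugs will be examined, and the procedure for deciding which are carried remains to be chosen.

Reviewer's comment. The applicants are equipped to measure how often a pump cycles, in an artificial setting, but wish to know what it moves. A pump that spends ATP without cargo sets its own reference rate, and the setting can shift that reference. Once unloaded cycling becomes faster than loaded cycling, true cargo looks like a brake.

Should the discs do this to bovine ABCG2, a drug that enters milk could be recorded as an inhibitor, and a residue risk would be overlooked.

The human protein gives reason to check. Its response to topotecan changes from stimulation in liposomes to suppression in nanodiscs, probably because the drug slows closure. Estrone-3-sulfate, which is smaller, stimulates in either, so the discs have not simply reached top speed. Lipid composition may contribute as well as the scaffold, and the bovine protein cannot be assumed to behave identically.

I recommend assaying each drug in both discs and proteoliposomes, initially at 50 µM, with drug-free, known stimulator and known inhibitor wells for each preparation. A reversal should appear as opposite changes from the two baselines. Report absolute rates too, since a depressed disc rate can exceed a stimulated liposome rate. The final list should rest on ATP-dependent uptake of each drug into vesicles.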